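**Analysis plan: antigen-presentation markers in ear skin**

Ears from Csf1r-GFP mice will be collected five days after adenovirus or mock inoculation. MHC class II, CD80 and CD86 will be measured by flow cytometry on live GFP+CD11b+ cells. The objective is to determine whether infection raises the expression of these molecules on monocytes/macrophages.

The GFP+CD11b+ gate includes Ly6C+Ly6G+ cells on day 5 of adenovirus ear infection. A pooled intensity could therefore shift through cell composition alone. Ly6C and Ly6G (clone 1A8) will be used to divide the gate before any intensity is calculated. F4/80 and CD68 will not substitute, because Ly6G+ cells carry both in vaccinia-infected ears and might here too. Counts and median intensities will be tabulated per subset and mouse, with Ly6C+Ly6G+ cells listed under that phenotype. Conclusions about monocytes/macrophages will rest on the Ly6G- subsets only.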